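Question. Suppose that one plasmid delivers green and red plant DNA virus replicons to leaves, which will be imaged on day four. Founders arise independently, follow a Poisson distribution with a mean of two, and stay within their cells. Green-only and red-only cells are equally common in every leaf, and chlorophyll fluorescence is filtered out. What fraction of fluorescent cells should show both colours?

Model answer. The standard relation between doubles and founders presupposes a proportion, namely half of each colour. A presupposed value distorts the other quantities in a model when it departs from reality. With linked replicons this can happen, because joint delivery need not mean equal founding. Doubles then become scarcer, and founder number is underestimated.

That requires an imbalance, however, and an imbalance would make one single-colour class outnumber the other. Here they match, so each colour has a mean of one founder.

The usual relation, λ = 4 artanh(f), therefore holds without correction. Rearranging gives f = tanh(2/4), so about 46% of fluorescent cells should be double-positive. The remainder should divide into about 27% green-only and 27% red-only.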